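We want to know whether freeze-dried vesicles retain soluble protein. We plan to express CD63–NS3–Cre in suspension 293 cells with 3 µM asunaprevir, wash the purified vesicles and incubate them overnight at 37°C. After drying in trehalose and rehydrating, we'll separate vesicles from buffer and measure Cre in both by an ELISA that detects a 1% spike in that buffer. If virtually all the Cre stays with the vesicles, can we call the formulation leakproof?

A leak too dilute to detect would be the usual concern, but your assay's sensitivity covers that. Look instead at how the probe becomes soluble. You suspend its release during production and expect it to happen later, outside the cell. A process interrupted in one setting need not restart in another, and a readout of total protein won't reveal that it hasn't.

With this construct, Cre loaded under asunaprevir remains almost wholly attached to CD63 after purification. Even three days at 22 or 37°C adds no appreciable cleavage. Why is unresolved, since cleavage also stalls in drug-free preparations. Anchored Cre would stay with torn membranes, so a damaging formulation could look leakproof.

Make the vesicles without asunaprevir, because cleavage appears slow enough to permit both loading and release. Harvest at 48 hours, isolate at 4°C and drop the overnight incubation. Some fusion will remain, so replace the ELISA with a blot that separates free Cre from the fusion, roughly 60 kDa higher. Confirm that the free band starts out protected from proteinase K unless detergent is added, then measure retention of that band alone.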